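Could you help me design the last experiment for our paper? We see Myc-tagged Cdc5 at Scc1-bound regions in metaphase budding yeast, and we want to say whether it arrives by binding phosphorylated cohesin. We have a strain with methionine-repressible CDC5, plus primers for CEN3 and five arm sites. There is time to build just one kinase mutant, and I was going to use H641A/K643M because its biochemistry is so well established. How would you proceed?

Spend your one construct on W517F/V518A/L530A. It disrupts the cleft where the docking peptide lies and nearly abolishes recruitment. H641A/K643M removes only the pincer around the phosphate. Despite its severe defect in vitro, it would probably leave you with half or more of the ChIP signal, and your paper would understate the role of docking. That estimate is approximate, and you could check it by adding the pincer allele later.

1. Put the Myc-tagged cleft allele, under its native promoter, into your repressible strain. It cannot support growth, so maintain the cells without methionine. Prepare matching tagged wild-type and untagged controls.

2. Arrest the cultures in G1, add methionine for about 30 minutes, and release into medium containing methionine and nocodazole. Crosslink once they reach G2/M.

3. Save some of each culture for a Myc blot. You can interpret a lower ChIP signal only if the two tagged proteins are similarly abundant.

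4. Base the conclusion on your five arm sites. CEN3 will be less informative, because centromeres hold little Cdc5 for their amount of cohesin.

5. Convert the measurements to ChIP/input and report (mutant − untagged)/(wild type − untagged) site by site. Docking predicts values close to zero.

6. Test the cohesin side with wild-type Cdc5, since a reviewer can fairly object that hydrophobic substitutions might unfold the polo-box. Change Scc1 serines 183, 194, 195, 219 and 220 to alanine together. Mutating only the Cdk consensus sites leaves recruitment intact.

7. ChIP the altered Scc1 to establish that it still occupies those sites.

If both the cleft allele and the Scc1 allele remove Cdc5, and the controls hold, you have good support for docking on phosphorylated cohesin. Restrict that claim to cohesin sites, because Cdc5 can remain at subtelomeres even with the cleft disrupted.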